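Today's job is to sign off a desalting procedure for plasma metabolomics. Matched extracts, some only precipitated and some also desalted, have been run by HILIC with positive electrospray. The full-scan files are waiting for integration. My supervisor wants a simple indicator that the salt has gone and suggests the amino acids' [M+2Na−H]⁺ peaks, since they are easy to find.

Would those peaks actually track sodium? Their areas are roughly the product of recovery, ionization efficiency and the fraction of ions carrying sodium. Desalting lowers the last term but can raise the second by more. Even with nine tenths of the sodium gone, polar amino acids eluting behind the sodium band can give bigger adduct peaks, probably because suppression was limiting them more than sodium supply. I should expect shrinkage only among early, less polar ones like leucine. The suggested indicator could make me reject a working procedure.

Instead, I will judge removal from the sodium formate cluster at m/z 226.95, which also shows where the band elutes. Next I will tabulate desalted-to-untreated area ratios in retention order, separately for protonated ions and adducts.

Support for the mechanism is limited, so I will test it by post-column infusion of labelled amino acids. For each extract, 100 × (extract signal / solvent blank signal) − 100 goes negative where there is suppression. If desalting lifts that trace where an adduct grew, the growth makes sense.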